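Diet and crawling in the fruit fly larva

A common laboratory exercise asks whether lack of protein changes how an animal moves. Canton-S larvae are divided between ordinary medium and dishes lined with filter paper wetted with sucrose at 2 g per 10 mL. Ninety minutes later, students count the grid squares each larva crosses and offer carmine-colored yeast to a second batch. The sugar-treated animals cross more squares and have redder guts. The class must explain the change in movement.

Explaining it requires giving back one resource at a time, because the treatment creates two needs. The solution contains no protein, and at 20%, or about 0.58 M, it also withdraws water. Larvae treated this way drink roughly twice what fed larvae do. Red guts are evidence of protein appetite, but they leave the cause of faster crawling open.

Transfer some treated larvae to paper wetted with plain water for 15 minutes. Keep others on sugar and the controls on medium for the same interval. Rinse all groups briefly and alike, since a long wash is itself a drink. Now repeat the grid count. Expect the watered larvae to cross about as many squares as fed ones, despite having received no protein. This recovery implicates water balance.

Repeat the three-way comparison for yeast feeding, as each behavior needs its own test. Also include medium containing 20% sucrose, which should leave yeast appetite normal.

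A class that omits these controls should conclude that the faster movement may reflect thirst, possibly together with protein hunger, and that the exercise cannot tell them apart.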